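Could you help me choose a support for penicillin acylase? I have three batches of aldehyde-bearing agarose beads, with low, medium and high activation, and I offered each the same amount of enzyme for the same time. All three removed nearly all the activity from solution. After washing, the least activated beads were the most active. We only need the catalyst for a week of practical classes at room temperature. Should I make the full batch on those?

Results like these arise because each enzyme molecule carries several lysines that can react with the bead. More aldehydes allow more bonds per molecule, which can strain the protein and lower its activity.

Sparse activation can backfire on a hydrophobic material such as lignin, probably because the uncovered backbone adsorbs and inactivates the enzyme. There you would start with dense groups or a hydrophilic coating and test binding to quenched carrier. Your beads are agarose, which is hydrophilic and takes up very little protein by itself, so your reading is sound.

Go ahead with the low activation. Keep the enzyme-to-bead ratio, buffer and contact time the same when you scale up, finish with your normal reduction, and wash well. Assay a weighed sample and divide the units each student needs by the units per gram to get the portion size. Extra bonds can improve stability, so run one portion through several reactions to make sure the lighter attachment will last the week.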